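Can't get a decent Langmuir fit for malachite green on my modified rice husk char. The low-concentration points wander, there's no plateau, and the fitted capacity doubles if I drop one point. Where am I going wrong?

Most likely your concentrations don't go high enough to approach saturation. Without a plateau, the data constrain only the product of capacity and affinity, so one point can swing the capacity enormously. I'd work through these in order:

1. Extend the range. Try eight to ten starting concentrations from 10 to 1,000 mg/L at 1 g/L char, in triplicate. If the highest still loses over half its dye, halve the dose. You want three points where uptake barely rises.

2. Tighten the low end. Nearly complete removal leaves absorbances close to the blank, where a few fines matter. Centrifuge, since filters can bind dye, subtract a char-only blank, and read at 617 nm. Exclude points below your quantification limit, and weigh at least 20 mg of char per flask. If the blank is brown, compare a blank-corrected supernatant spectrum with a standard. Char harshly oxidized with nitric acid can shed material that seems to bind some dyes and shift their peak, which subtraction can't fix. If yours has shifted, don't fit those readings. Use a validated HPLC method or oxidize more gently.

3. Control the pH. Rice husk char can be alkaline, and malachite green fades at high pH, which mimics adsorption. Hold samples and standards near pH 5 with about 10 mM acetate, check the final pH, and run dye-only controls to catch fading and wall losses.

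4. Confirm equilibrium. Compare 24 and 48 hours at your highest concentration, shaking in the dark, and extend the time if uptake is still rising.

5. Fit the untransformed data. Use nonlinear regression of uptake against equilibrium concentration, because double-reciprocal plots give your noisiest low points the most influence.

The quickest check is to refit what you have and see which point causes the doubling. If it's a low point and nonlinear fitting cures it, linearization was responsible. If it's the highest, you need more range, so try 250, 500 and 1,000 mg/L before repeating everything, diluting the supernatants into your calibration range.

If uptake still keeps climbing, Langmuir may not suit your char, as modified surfaces are often heterogeneous. Try Freundlich or Sips, give confidence intervals, and report the highest measured uptake with its conditions.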